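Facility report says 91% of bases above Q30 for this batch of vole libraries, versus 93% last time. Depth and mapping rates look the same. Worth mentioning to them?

No, I wouldn't raise it. A shift from 93% to 91% above Q30 is ordinary variation between runs, and with depth and mapping rates unchanged, you can process the vole libraries as usual. It would only merit a note if it kept sliding over several batches or fell below the facility's guarantee, often around 80 to 85%.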